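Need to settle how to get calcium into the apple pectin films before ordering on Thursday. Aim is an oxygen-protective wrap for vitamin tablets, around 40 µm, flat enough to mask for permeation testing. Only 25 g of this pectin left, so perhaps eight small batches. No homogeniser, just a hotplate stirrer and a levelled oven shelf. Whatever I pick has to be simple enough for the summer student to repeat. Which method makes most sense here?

Add dilute calcium propionate (or acetate) to the hot casting solution, which is easy to repeat and dries flatter than dipping. Both keep the pH higher than chloride does, which favours crosslinking and may improve the oxygen barrier. This assumes low-methoxyl pectin, as high-methoxyl grades barely crosslink.

- Dissolve 2 g pectin and 0.4 g glycerol in 80 mL deionised water at 70 °C.
- Add 25 mg anhydrous calcium propionate in 20 mL hot water dropwise while stirring. Halve the calcium if lumps form.
- Let bubbles rise, pour warm at about 0.25 g/cm² and dry at 40 °C. Adjust the next pour to reach 40 µm.
- Condition for 48 hours at 50% RH, pressing lightly between filter papers.

The gain is uncertain, especially at this low dose, so order calcium chloride dihydrate too and compare pH and permeability using 20 mg. Make one batch without calcium, since it may block oxygen equally well. Dip dried films in 2% calcium chloride in aqueous ethanol only if you need water resistance.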